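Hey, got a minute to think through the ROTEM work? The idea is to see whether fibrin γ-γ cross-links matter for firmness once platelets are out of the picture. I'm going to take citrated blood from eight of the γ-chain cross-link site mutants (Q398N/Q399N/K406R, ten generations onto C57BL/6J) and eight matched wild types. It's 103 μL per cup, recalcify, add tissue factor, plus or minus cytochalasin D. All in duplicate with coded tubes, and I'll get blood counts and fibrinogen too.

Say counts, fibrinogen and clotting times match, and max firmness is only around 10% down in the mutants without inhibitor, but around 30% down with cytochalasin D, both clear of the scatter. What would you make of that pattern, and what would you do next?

The cytochalasin assay was developed for human blood and assumes that platelet contraction is almost abolished. Mice have several times as many platelets, so some contribution may survive. With matched counts, however, that residue would most likely dilute a fibrin defect, and it is unlikely to create a 30% deficit.

The substitutions could also alter fibre thickness or density independently of cross-linking. They are conservative changes aimed at the cross-linking residues, and matched fibrinogen and clotting times argue against a gross assembly defect. A subtle structural change remains possible, but loss of the covalent bonds is the likelier main cause.

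The size of the contrast needs some care because amplitude is nonlinear, with elasticity calculated as 100A/(100 − A). As a rough illustration, a fall from 65 to 58.5 mm is a 24% loss of elasticity, while a fall from 15 to 10.5 mm is a 34% loss. Thus 10% versus 30% overstates how much platelets conceal, although the deficit under inhibition stands.

The pattern supports a real contribution of γ-γ cross-links to fibrin firmness, which shows more clearly when platelet contraction is suppressed. The next step is to convert the readings to elasticity, then compare platelet-free plasma from both genotypes with and without a factor XIIIa inhibitor, confirming γ-dimer loss on a reducing gel. The genotype gap should persist in plasma and largely close with the inhibitor, although both groups should soften as α-chain cross-linking is also lost. A remaining gap would justify examining fibre structure by microscopy.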